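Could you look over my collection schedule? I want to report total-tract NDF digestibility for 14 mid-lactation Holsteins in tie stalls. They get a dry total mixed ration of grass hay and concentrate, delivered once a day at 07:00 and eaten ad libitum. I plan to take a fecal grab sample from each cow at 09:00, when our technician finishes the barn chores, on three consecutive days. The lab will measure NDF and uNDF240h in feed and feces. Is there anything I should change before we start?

Each grab sample is a snapshot of feces whose composition cycles through the day, probably because meals and rumination move digesta unevenly. Your marker, uNDF240h, is the fiber left after 240 hours of in vitro fermentation. It swings proportionally more than fecal NDF does, so calculated digestibility rises and falls with it. On a ration like yours, both tend to be lowest 0–4 hours after feeding and near their peak at about 12 hours.

Your 09:00 collection falls in the trough. Expect it to understate NDF digestibility by roughly one to three percentage points. Fourteen cows and three days will simply repeat that error, so the change that matters is the hour.

1. Move collection to 15:00, about 8 hours after delivery, which should come closer to the daily mean. Keep the three days.
2. If you can manage two visits, collect instead at 19:00 and at 07:00 the next morning, as feed is delivered. Average these 12- and 24-hour results so that peak and trough roughly offset each other.
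3. Sample the ration on the same days, and have all concentrations reported on a dry matter basis.
4. Dry the feces and pool equal dry weights by cow. Keep the two hours separate if you want their difference as an estimate of the daily range.
5. Calculate NDF digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].
6. In several cows, also collect every 2–3 hours around the clock and make a composite for each. If your shortcut consistently falls on one side of those composites, move the sampling time.

That last check is worthwhile because the evidence for these hours is limited and has not been verified against total fecal collection. The expected bias is only approximate, so you cannot keep the 09:00 slot and add points afterward.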